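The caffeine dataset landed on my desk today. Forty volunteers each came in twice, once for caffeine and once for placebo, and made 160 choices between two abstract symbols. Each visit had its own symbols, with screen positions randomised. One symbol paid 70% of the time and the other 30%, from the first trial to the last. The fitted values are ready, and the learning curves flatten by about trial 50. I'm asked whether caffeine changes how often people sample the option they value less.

Before counting anything, I want to think about what a lower-valued choice could mean. It becomes ambiguous when someone has favoured one option for a long time and the payoffs then reverse. Their values adjust quickly, their habit trails by perhaps dozens of trials, and every return to the former favourite gets scored as exploration. In that design, even waiting for the values to cross would not rescue the score.

Here, though, the odds stayed at 70:30 throughout, and the second visit used different symbols. No long-practised choice was ever turned into the worse one. Once people have learned, any habit pulls towards the symbol they already value more, so picking the other goes against both habit and value. There is no leftover preference for me to separate out.

I'll use the ordinary score. For trials 51 to 160, I'll mark each choice of the symbol with the lower pre-choice value and take the proportion for each visit. Then I'll compare caffeine with placebo within people and report the mean difference with its confidence interval.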